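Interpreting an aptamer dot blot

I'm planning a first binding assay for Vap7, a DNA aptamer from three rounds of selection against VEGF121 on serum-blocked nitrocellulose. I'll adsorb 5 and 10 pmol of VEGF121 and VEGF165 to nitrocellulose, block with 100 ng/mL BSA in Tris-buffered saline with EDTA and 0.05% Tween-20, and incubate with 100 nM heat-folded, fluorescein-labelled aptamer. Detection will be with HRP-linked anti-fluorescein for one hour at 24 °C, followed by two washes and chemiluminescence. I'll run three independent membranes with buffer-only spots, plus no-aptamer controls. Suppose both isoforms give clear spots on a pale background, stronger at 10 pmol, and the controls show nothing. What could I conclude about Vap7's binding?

Your signal reports peroxidase retained on the membrane, so it could come from bound aptamer or from the detection antibody sticking directly to the spots. Blank no-aptamer controls exclude the latter, along with any peroxidase activity in the protein preparations. Blank buffer spots exclude a spotting artefact.

If Vap7 mainly bound nitrocellulose or the blocker, you would expect signal across the membrane, with no reason for it to increase with VEGF loading. Your BSA concentration is very low, so Tween is probably doing most of the blocking, but the pale background shows that blocking is adequate. It is only a weak test of albumin binding, because the VEGF spots carry much more protein per unit area.

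The remaining alternative is that DNA sticks to any dense protein spot, which would also give more signal at 10 pmol. The usual cause is attraction to a strongly basic surface, and that is a reasonable worry for VEGF165 with its heparin-binding domain. VEGF121 lacks that domain, however, and should have little general affinity for 100 nM DNA in saline with detergent. Simple charge-driven sticking would predict a strong VEGF165 spot and a weak or absent VEGF121 spot. Clear binding to both makes it the less likely explanation, as does recovery of the sequence against VEGF121 on a background of serum proteins.

You could conclude that Vap7 binds both membrane-adsorbed isoforms under these conditions, most likely through the region they share, without requiring the heparin-binding domain. That is a sound result for a first assay. It does not yet give an affinity, show binding in solution or establish selectivity for VEGF. Before calling it specific, add equal-mass spots of BSA and another unrelated protein, and test a scrambled fluorescein-labelled sequence.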